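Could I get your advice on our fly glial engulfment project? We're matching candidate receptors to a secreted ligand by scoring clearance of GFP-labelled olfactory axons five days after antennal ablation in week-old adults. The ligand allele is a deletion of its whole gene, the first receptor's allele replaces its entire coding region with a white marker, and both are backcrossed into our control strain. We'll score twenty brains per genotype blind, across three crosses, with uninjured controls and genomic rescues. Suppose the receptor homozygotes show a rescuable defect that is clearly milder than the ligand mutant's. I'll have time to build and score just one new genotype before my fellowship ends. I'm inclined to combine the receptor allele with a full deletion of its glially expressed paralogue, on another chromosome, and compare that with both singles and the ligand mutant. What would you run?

A milder receptor phenotype suggests that the ligand has another route to clearance, provided the receptor is really absent. Here it should be, because replacing the whole coding region leaves no room for a truncated or partly active protein. Putting the allele over a deficiency would therefore teach you little. Maternal product is very unlikely to matter in week-old adults, and backcrossing and genomic rescue argue against background, a disturbed neighbouring gene or the white marker as the cause. Your uninjured controls cover differences in starting axon label.

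The serious competitor for your one genotype is the ligand and receptor double mutant. If it were worse than the ligand mutant, the receptor would have some ligand-independent role. However, if the ligand mutant already retains most of its debris at five days, a lack of enhancement could just be a ceiling effect. Even a clean result would leave the gap between the two phenotypes unexplained.

The paralogue addresses that gap directly. It is expressed in the right cells, has a full deletion, and lies on another chromosome, so the build needs no recombination. I can't put high odds on it being the missing receptor, since an unrelated one could fill that role, and the double could prove sickly. Nothing you describe predicts that, though, and either clearance result would be useful.

I would build the receptor and paralogue double and score it as you propose, alongside both singles and the ligand mutant. If it is worse than either single and approaches the ligand mutant, that supports overlapping receptors for this ligand, short of proving binding. If it exceeds the ligand mutant, at least one receptor probably responds to something else too. If it matches the first receptor alone, and the paralogue single is normal, the paralogue is unlikely to be the missing route, and your successor can cross it off the list.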